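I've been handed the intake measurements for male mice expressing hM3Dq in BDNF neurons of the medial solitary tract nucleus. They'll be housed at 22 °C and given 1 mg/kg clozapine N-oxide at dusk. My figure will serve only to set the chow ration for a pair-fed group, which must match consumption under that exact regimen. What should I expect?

This is vigorous stimulation with reduced eating as the readout, so I think of how a general slowdown can pass for a selective effect. At this dose these neurons probably bring on a torpor-like state. Anyone claiming appetite control would need to titrate towards 0.03 mg/kg and show that temperature and expenditure hold steady.

But the error only arises when someone assigns a reason to the uneaten food. My number sets a ration. The mice may well cool, and any eating lost that way belongs in the figure, because the partners must receive what the treated animals actually consume. A gentler dose could give me the wrong ration.

I expect intake clearly below baseline. I'll keep 1 mg/kg, weigh the food, subtract spillage and pass on the amount.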